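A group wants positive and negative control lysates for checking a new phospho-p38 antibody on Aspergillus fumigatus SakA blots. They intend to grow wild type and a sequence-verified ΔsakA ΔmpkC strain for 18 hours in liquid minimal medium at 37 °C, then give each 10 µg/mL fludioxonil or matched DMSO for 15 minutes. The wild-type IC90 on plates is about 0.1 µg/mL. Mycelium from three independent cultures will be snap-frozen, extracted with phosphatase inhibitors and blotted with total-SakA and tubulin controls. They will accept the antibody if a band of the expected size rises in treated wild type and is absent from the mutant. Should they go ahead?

What the blot will show is antibody binding at a particular size, and the group wants to read that as dual phosphorylation of SakA. For this to hold, the treatment must activate the kinase, extraction must preserve the phosphate, and the signal must depend on the right protein and on its modification. The antibody's mammalian target is little obstacle in principle, since SakA shares the conserved TGY activation motif of p38.

Fludioxonil acts through a group III hybrid histidine kinase upstream of the HOG pathway, so it is a well-matched stimulus. A plate IC90 measures prolonged growth inhibition and need not predict a brief response in established mycelium, but it does show that this strain is sensitive, and a hundredfold excess leaves a generous margin for greater biomass. That dose could eventually damage the hyphae, yet fifteen minutes suits an early signalling response and allows little time for wholesale protein loss, which tubulin and total SakA would reveal. Snap-freezing and phosphatase inhibitors protect the modification. Harvesting can itself activate SakA, but the DMSO cultures undergo the same handling, so it would not create a false drug response.

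Identity is also adequately covered. MpkC is a close paralogue that could leave a confusing band in a single sakA deletion, and the double mutant removes that problem. It cannot apportion the wild-type signal between the two kinases, so a contribution from MpkC remains possible, but that does not spoil these lysates as positive and negative controls. An unrelated phosphorylated MAP kinase would be expected to persist in the mutant. An antibody that ignored phosphorylation would simply track total SakA, which they are measuring alongside it.

The acceptance rule thus demands both induction and genetic dependence, with three independent cultures to show that the result repeats. A preliminary dose series or time course would cost more than this experiment and is unlikely to alter the conditions. They should go ahead as planned.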